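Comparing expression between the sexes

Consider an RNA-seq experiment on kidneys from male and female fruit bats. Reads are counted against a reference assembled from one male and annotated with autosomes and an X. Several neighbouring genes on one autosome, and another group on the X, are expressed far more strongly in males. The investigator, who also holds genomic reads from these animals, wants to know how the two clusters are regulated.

Regulation becomes the question only once females are shown to carry the genes. A reference lacking a Y may incorporate megabases of it into other chromosomes, and RNA counts cannot distinguish silence from absence. Scale each animal's DNA coverage to its autosomal level, preserve zeros, and calculate female:male ratios in windows. Ratios near two indicate X-specific sequence, and those near one indicate autosomal or pseudoautosomal sequence. Ratios below roughly 0.3 nominate Y, although authentic Y can score higher. Confirm by male-specific PCR, then withdraw those genes from X and autosomal comparisons.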